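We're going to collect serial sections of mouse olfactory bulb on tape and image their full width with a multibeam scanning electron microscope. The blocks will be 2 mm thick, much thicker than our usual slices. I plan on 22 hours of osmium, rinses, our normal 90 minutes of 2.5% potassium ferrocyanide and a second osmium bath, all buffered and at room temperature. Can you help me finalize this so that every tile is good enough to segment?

Contrast across a thick brain block depends on the ferrocyanide time as well as on how far the first osmium penetrates. Your 90 minutes can leave a gradient at 2 mm, so tiles from different depths may not segment equally well. A bath of 17–22 hours at room temperature, with more osmium afterward, can give strong, uniform staining.

Don't extend it indefinitely or simply scale it by depth squared. Ferrocyanide also washes osmium out, beginning at the outer faces, and tissue left for many days can fall apart.

My first choice is to adopt a protocol validated for 2 mm brain, including its rinses and later stains.

If none suits your sectioning workflow, take spare 2 mm blocks all the way to resin, with ferrocyanide times of 1.5, 6, 12, 18 and 24 hours and nothing else changed. Image outer and central tiles. Where the middle is faint, make sure osmium got there and lengthen the bath. Where the border is pale or broken, inspect the second osmium step and shorten the bath. Commit your real blocks to a time that works in both places, and move to another protocol if none does.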